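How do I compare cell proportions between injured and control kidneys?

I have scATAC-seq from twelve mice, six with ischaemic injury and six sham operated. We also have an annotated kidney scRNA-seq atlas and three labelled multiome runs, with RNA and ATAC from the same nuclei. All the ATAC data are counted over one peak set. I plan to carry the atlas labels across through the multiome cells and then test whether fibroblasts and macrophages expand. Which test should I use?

**Best answer:** Compare logit-transformed proportions with mice as replicates, correcting for multiple tests. First, though, get the labels right, because misassigned tubule cells can swamp a small population.

I would transfer them using gene activity scores. Your multiome bridge lets you use peaks directly, but each nucleus misses most peaks. Summing by gene reduces that sparsity, which seems to matter more than losing distal enhancers.

1. Count fragments over each gene body plus 2 kb upstream, with identical definitions and normalization in the multiome and your twelve samples.
2. In Seurat bridge integration, compute the bridge's ATAC reduction from this matrix.
3. Project your samples into it, transfer the atlas labels through the bridge, and tally each type per mouse.

The evidence for this choice is narrow and may not extend to injured kidney. Put both label sets into common categories, let each multiome run serve as bridge, and predict the others from ATAC alone. Try both inputs and keep whichever has the lower misclassification rate averaged over types.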